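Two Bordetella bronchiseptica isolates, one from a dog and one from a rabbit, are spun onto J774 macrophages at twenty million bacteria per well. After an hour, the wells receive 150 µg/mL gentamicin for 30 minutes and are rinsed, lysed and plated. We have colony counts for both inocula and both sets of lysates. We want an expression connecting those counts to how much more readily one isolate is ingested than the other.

Let N be input, u the internalized fraction, p the share of those bacteria remaining protected, s extracellular survival, and w retention after rinsing. Then

colonies ≈ N(up + sw).

Count ratios reflect uptake when p approaches one and sw is far below u. Since u may be 0.0001, even s = 0.001 can dominate.

Therefore, make s undetectable. Treat full inocula without cells at increasing doses, wash, plate everything, and select the lowest consistently sterilizing dose. Thirty minutes may require 1 mg/mL, although isolates can differ. Keep p high by skipping centrifugation, which accelerates cytotoxic membrane damage.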